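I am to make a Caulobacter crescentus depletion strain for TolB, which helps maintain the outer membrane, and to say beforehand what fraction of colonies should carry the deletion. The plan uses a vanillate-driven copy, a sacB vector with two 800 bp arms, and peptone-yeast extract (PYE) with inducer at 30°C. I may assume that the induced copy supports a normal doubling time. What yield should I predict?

Equal arms suggest half, but that counts recombination events, and I will be counting survivors. My only assurance about survival concerns settled growth. A cell whose protective machinery is artificially regulated might double happily and still succumb while being transformed or selected.

For me, that machinery is in the envelope, and the setting is a low-osmolarity medium. Revertants regain the normal locus, so any selective loss should push my yield below half. I could easily blame the plasmid and spend weeks recloning it.

I know that depletion strains for another envelope protein, the glucan synthase OpgH, can fail to emerge in PYE although they thrive there with inducer once built. They should be made in M2G minimal medium with inducer, probably because it eases osmotic stress. That doesn't give me a number for TolB, so I'll predict up to half, and possibly almost none.

I'll run both media, keeping 0.5 mM vanillate present from recovery through patching, and giving M2G plates three to five days. If 24 plasmid-free colonies from PYE contain no deletion, I'll leave those plates and turn to the M2G set.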